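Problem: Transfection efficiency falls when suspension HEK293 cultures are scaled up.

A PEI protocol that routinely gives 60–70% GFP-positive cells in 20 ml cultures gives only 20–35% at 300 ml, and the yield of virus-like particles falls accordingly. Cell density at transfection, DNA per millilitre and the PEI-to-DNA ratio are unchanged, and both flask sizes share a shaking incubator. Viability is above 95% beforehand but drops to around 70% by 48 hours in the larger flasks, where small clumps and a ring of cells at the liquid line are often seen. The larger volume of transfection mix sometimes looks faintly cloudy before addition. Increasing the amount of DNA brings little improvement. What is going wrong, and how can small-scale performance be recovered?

The likeliest cause is that the PEI and DNA complexes aggregate when prepared in bulk, with poorer agitation in the large flask adding to the damage. Cloudiness suggests oversized complexes, which transfect poorly and promote clumping and toxicity. Larger volumes mix more slowly and often stand longer, and extra DNA corrects neither problem.

Dilute the DNA and PEI separately in equal volumes, keeping the diluent and concentrations used at small scale, typically with the mix at 5 to 10% of culture volume. Add PEI to DNA quickly, mix immediately and time the incubation, usually about 10 minutes. Add it to the culture while swirling. If it still clouds, shorten the wait to 5 minutes or prepare several small mixes with staggered starts.

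The cell ring and falling viability also implicate the shaking conditions, since the same speed gives different mixing and oxygen transfer in different flasks. Put 300 ml in a vented flask of at least 1 litre, starting around 110 to 125 rpm on a 25 mm orbit. Settling cells or acidic medium call for more agitation or less volume, whereas foam and a heavy ring call for a lower speed or removing baffles. Adding 0.1% poloxamer 188 helps if the medium lacks it. Avoid dextran sulfate anti-clumping agents during transfection because they disrupt the complexes.

One crossover experiment separates the causes. Transfect a large flask, immediately transfer 20 ml to a small flask, and run a normal small transfection and an untransfected large culture alongside. Poor GFP in the transferred sample implicates the complexes, while recovery implicates the vessel. Falling viability without transfection confirms a culture problem. Check glucose and pH at 24 and 48 hours, and use one exponentially growing seed culture throughout, since cells overgrown to supply a large run also transfect badly.

If bulk complexes remain unreliable, test adding DNA and then PEI directly to the culture. Meanwhile, pooling several smaller cultures will maintain production.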